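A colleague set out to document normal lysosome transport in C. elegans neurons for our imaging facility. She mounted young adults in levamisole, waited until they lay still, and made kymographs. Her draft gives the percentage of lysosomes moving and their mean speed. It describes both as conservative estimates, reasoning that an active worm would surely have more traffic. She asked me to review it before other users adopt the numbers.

Numbers like these come from drugged animals because tracking needs a motionless axon, so they include whatever the drug does to transport. They need not be underestimates. For mitochondria in larval touch neurons, 3 mM levamisole roughly doubles the proportion moving, even under identical mechanical restraint, although anterograde speed drops. That finding has a narrow basis and may not hold for adult lysosomes, but it makes "conservative" unsafe.

I advised imaging age-matched worms in a drug-free membrane device, on her usual pads, and in the device with levamisole, keeping pressure and dosing consistent. If adding the drug to the device reproduces her pad values, the drug accounts for any gap. If it changes nothing, she should examine the mounting.

She should use one region, duration, and movement threshold, verifying that jitter stays below threshold and dim lysosomes remain equally visible. Each worm's moving-to-total ratio then goes into an ANOVA with corrected pairwise comparisons, with directional speeds assessed separately. The facility's baseline should preferably be drug-free, and her present values should be labeled with dose and exposure.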